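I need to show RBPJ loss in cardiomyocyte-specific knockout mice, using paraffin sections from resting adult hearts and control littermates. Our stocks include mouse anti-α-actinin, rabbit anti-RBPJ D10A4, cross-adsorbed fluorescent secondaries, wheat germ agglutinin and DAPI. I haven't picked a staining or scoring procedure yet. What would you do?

Mixing up the two primaries is the common worry in double staining, but yours come from different hosts and your secondaries are cross-adsorbed.

You will be equating unstained with absent, which misleads when a detector recognises only one state of its target. Clone T6709 apparently does so, following Notch activation and leaving resting controls looking deleted, although reports differ and its users should check. That problem requires a state-selective antibody. Your D10A4 detects total RBPJ and readily stains resting heart, so a standard procedure will serve.

Heat-retrieve at pH 9, block in 5% BSA, and incubate overnight at 4°C with anti-α-actinin and D10A4 at 1:300. Apply secondaries for an hour, counterstain, and count cardiomyocyte nuclei. Loss is 1 − (positive fraction in knockouts ÷ positive fraction in controls).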